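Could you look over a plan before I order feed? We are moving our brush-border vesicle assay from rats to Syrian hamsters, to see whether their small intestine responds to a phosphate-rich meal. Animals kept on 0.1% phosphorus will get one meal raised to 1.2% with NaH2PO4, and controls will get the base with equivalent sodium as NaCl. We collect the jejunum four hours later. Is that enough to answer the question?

Adding NaH2PO4 against an NaCl control is customary, but it also acidifies the food, and NaCl supplies no acid. Instead, blend about three moles of dibasic phosphate with two of monobasic. Measure each finished diet, base included, in identical water slurries, adjust all to pH 7.2, and balance sodium and potassium. In rats, the rise in uptake seen with acidic diets has not been reproduced with matched ones. That evidence is thin and laboratories disagree, so feed your hamsters both formulations alongside the base before crediting any rise to phosphate.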